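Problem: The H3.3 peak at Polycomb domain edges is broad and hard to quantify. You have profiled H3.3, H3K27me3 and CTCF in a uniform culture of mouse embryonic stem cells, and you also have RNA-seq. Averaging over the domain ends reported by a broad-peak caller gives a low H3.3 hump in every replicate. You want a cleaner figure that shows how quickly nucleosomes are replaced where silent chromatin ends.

The usual fix is to sharpen the peak and call it rapid exchange, but even a sharp, reproducible peak can point the wrong way. H3.3 abundance depends on which variant is deposited and how long it stays. At dCTCF-bound H3K27me3 boundaries in fly cells, low-salt H3.3 peaks where metabolically measured turnover is lower than in adjacent chromatin. At GAGA factor (GAF) sites, both rise. This evidence comes from averages in one fly line, so the direction in mouse has to be measured.

1. Obtain turnover data from the same cells by labeling new histones, for example with CATCH-IT, along with nucleosome density. This step matters most.

2. Realign the edges. Count input-normalized H3K27me3 in 200 bp bins and calculate T = (L − R)/√min(L, R), where L and R are the left and right mean signals, floored above zero. Find candidates with 4 kb flanks, using a threshold from randomly resampled bins. In each, take the bin maximizing |T(4 kb) × T(600 bp)|. This requires sharp transitions, so avoid partly differentiated cultures.

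3. Turn all edges to face the same way, and verify that expression and active marks are higher on the euchromatic side.

4. Separate edges by the proteins bound within 1 kb, since opposite behaviors can cancel in a pooled average. Retain each protein's non-boundary sites for comparison.

5. Plot H3.3, labeling and density for each class. Compare the H3.3 peak position with its flanks, and let labeling decide the direction. GAF sites are the positive control in flies, and active promoters are a reasonable substitute in mouse.

6. Check that any labeling dip survives accounting for occupancy, because fewer nucleosomes can mean less label.

If labeling is unavailable, write that the edges are enriched for H3.3, and do not add that this suggests faster turnover.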